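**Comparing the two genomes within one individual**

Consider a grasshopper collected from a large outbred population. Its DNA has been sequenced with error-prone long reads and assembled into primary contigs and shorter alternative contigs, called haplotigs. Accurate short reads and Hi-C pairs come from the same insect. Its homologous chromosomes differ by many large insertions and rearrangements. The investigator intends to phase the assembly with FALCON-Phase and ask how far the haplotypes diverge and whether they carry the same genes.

The answer depends chiefly on keeping each haplotig intact. FALCON-Phase locates a haplotig by aligning it to a primary contig, then retains only the aligned span when it cuts, or minces, the sequences for phasing. Ends with no counterpart on the primary are thrown away, although they are the very differences being sought. Tens of megabases can go unnoticed, and chaining cannot reach past the last match.

Begin by running Merqury with the short reads. Read k-mers absent from the assembly at half the homozygous depth reveal missing heterozygous sequence. Where many are absent, their reads may be assembled with SPAdes and contigs of at least 500 bp and 10× coverage added, at the price of fragmentation and duplication.

Next, apply purge_dups, taking cutoffs from the depth histogram. Purge the resulting haplotigs a second time, name them after their primaries, and note total length and k-mer completeness.

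Now make the essential change. In the script that converts alignments to placements, set the start of every placed haplotig to zero and its end to its full length. Leave the primary coordinates as the alignment gives them. Place and mince again. Minced length plus unplaced haplotigs should nearly equal the combined input. Then map the Hi-C pairs and phase.

Write both output formats. Pseudohaplotypes suit scaffolding and annotation, but borrow primary sequence wherever a haplotig is lacking, so hemizygous regions appear homozygous. Measure divergence by aligning unzip-style haplotigs to the phased primaries.

Finally, repeat the k-mer analysis on both phases together. The missing heterozygous peak should hardly change. Examine duplicated k-mers and BUSCO genes within each phase, and test apparent gene losses against depth and breakpoint-spanning reads.

Support for this edit is limited and concerns retention, leaving position and phase unproven. It is unnecessary when a default run loses little, and does not apply to assemblers that phase within the graph.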